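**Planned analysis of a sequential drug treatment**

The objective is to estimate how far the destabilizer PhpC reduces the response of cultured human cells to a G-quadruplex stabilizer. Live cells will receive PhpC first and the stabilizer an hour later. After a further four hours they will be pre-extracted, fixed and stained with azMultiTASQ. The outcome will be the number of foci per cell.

**Groups.** There will be four: untreated (U), stabilizer (S), PhpC (P) and combination (C). Group P is essential because, with this staining, 20 µM PhpC alone produces roughly four to five times as many cytoplasmic foci in HeLa cells. Comparing C only with S therefore confounds a moved baseline with an altered stabilizer response. For any other line or dose, the baseline will be taken as unknown until P supplies it.

**Contrasts.** All samples will share the same processing and thresholds, with nuclear and cytoplasmic foci tallied separately. We will compare S/U with C/P, and S − U with C − P. A lower fold rise will not be sufficient evidence of destabilization, since a high P reduces it automatically.

**Second endpoint.** Parallel groups will be immunostained for γH2AX, which reports DNA damage rather than folding. PhpC alone does not change this marker in HeLa cells, where C and S can be compared directly.

**Decision.** We will report that PhpC opposes the stabilizer if a smaller rise over the matching baseline is accompanied by a reduced γH2AX response.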